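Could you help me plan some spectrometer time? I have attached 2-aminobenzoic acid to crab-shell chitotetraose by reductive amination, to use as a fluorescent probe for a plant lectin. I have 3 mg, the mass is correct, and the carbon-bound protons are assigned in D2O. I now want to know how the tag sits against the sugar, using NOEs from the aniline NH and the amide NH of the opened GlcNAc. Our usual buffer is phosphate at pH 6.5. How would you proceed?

Before booking the NOESY, titrate from pH 6 to about 10 in 95% H2O/5% D2O, with pH 9.4 as your first bet. The aniline NH probably exchanges by protonation even in mild base, so your buffer may leave it faint. Generic rates suggest stopping near 8, but the linker amide can remain useful above 9.

Take 1D spectra at your NOESY temperature, in finer steps past 8.5. Watch those two protons individually, since the other amides may behave differently, and run the NOESY where the weaker one looks best. Cool the sample if it is marginal. The 9.4 figure rests on one hyaluronan derivative, so let your titration decide.

Then assign proton and carbon shifts there and at pH 6. If they differ substantially, your model may describe only the alkaline form. Residues whose shifts match plain chitotetraose can keep their known geometry, but fit the opened residue as an ensemble from its own NOEs and three-bond couplings. Keep the untagged sugar out of base, where it can epimerize or degrade.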